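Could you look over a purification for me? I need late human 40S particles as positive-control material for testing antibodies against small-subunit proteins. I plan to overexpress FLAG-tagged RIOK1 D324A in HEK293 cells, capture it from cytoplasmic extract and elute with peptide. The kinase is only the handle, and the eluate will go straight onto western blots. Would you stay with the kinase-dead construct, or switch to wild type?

Overexpressed D324A recovers far more 40S particles than wild type, most of them containing mature rRNA, and on those its active site holds density consistent with ADP and a phospho-aspartate. It probably still splits ATP, then. That matters when someone takes maturation with this mutant as proof that hydrolysis is unnecessary. They would need a single-turnover assay that includes bound ADP, since ordinary ATPase measurements can miss it.

You are using the protein only as a handle and drawing no conclusion about catalysis. The higher yield is there regardless of what occupies the pocket, so you can follow an ordinary affinity purification.

1. Express the tagged mutant, and grow untagged cells alongside to reveal what sticks to the resin by itself.
2. Prepare cytoplasmic extracts in cold buffer containing magnesium, mild detergent, and protease and RNase inhibitors. Leave out EDTA, which destabilises ribosomal particles.
3. Clear the extracts by centrifugation, save a little of each as input, and bind the remainder to anti-FLAG resin in the cold.
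4. Wash gently and elute with FLAG peptide. This limits the antibody chains carried over from the resin, which could confuse your blots.
5. Run a stained protein gel to look for the cluster of small ribosomal proteins, and an RNA gel to confirm 18S-sized rRNA. Compare both with the untagged eluate.
6. Freeze single-use aliquots, and test each antibody against a dilution series, checking for a band of the expected size.

Label the tubes with the bait used, so that later users know how the particles were selected. You have no need for radiolabelled ATP or nucleotide analogues in this job. Stay with D324A and go ahead with the preparation.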